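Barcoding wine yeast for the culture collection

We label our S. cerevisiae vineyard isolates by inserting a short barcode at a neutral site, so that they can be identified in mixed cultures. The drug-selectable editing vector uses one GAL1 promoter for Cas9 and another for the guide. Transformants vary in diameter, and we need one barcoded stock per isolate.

Large colonies often arise here when the two GAL1 promoters recombine, probably disabling editing while preserving drug resistance. Cells that keep the whole vector grow more slowly, however harmless the barcode.

1. Confirm that your vector has both copies, because size variation with a single GAL1 promoter is no guide to editing.
2. Plate thinly on selective galactose and allow four to five days at 30°C, so that slow growers emerge uncrowded.
3. Choose eight to twelve small colonies, noting size before restreaking. This matters most, since choosing vigorous ones enriches for missing barcodes.
4. Include several large colonies for each new isolate. The rule has narrow support and needs checking in wine strains.
5. Amplify from outside the donor arms and sequence clean positives, since size proves nothing.
6. Plan later screens from the edited fraction p of small colonies. Testing ln(0.05)/ln(1 − p), rounded up, gives a 95% chance of a barcoded clone.
7. Cure the vector and compare growth with the original isolate, to avoid banking petites or impaired clones.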